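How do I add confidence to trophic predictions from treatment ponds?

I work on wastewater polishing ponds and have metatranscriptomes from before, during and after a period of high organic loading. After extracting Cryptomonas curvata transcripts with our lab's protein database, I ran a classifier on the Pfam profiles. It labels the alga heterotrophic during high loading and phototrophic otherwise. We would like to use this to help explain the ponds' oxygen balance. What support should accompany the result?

Most people would bootstrap the reads and quote how often the label holds. That measures sampling noise, but every replicate still lacks whatever your database failed to recognise. Those omissions read as zero expression and can determine the label.

The more revealing test is to extract Cryptomonas again with a second database that covers it, preferably from different source transcriptomes. Leave the search settings, feature list, zero filling, training scaler and completeness threshold unchanged. Line up both sets of predictions by date, keeping bins too sparse to classify distinct from true disagreements.

If the heterotrophic period disappears, call it unresolved and examine which contigs and model features differ. This comparison cannot tell you which database is right.

If it persists, check the biology by summing transcripts per million for each bin's KEGG pathways. Weigh photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Continued photosynthetic expression could mean mixotrophy, and catabolism alone does not establish feeding. With both checks passed, report a predicted shift, and measure feeding before treating it as confirmed.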